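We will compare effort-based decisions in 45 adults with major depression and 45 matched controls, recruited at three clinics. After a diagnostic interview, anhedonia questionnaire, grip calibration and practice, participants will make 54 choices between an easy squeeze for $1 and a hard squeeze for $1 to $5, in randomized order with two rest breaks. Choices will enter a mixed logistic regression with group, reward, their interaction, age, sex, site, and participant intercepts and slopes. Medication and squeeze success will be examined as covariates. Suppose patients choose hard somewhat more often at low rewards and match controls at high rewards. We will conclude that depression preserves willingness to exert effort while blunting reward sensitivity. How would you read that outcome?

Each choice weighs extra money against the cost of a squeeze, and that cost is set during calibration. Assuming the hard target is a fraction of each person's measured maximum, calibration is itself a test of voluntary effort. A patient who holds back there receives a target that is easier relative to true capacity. Even an easy target, however, gives little reason to prefer the hard squeeze when both pay $1. Is everyone actually weighing the offers? Someone who adopts a rule of always choosing hard, for whatever reason, supplies a flat line at 100%. If the patient group contains several more such people than the control group, its curve will be higher at low rewards and shallower overall. Their choices at $5 could also cancel a shortfall among the patients who do respond to money. The proposed outcome would then appear even though most patients were less willing to work for large rewards. Random effects assume a smooth spread of individuals and may handle a distinct cluster badly, while medication and squeeze success would not identify it.

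The conclusion should therefore wait for each participant's choice curve. Results on this imbalance are mixed across labs, so count the always-hard responders in your own two groups, then report the reward-specific contrasts with and without them. Exclusion mechanically lowers the mean of the group that loses more, so neither fit should stand alone. If they disagree, describe the frequency of inflexible responding and the behavior of flexible responders separately.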